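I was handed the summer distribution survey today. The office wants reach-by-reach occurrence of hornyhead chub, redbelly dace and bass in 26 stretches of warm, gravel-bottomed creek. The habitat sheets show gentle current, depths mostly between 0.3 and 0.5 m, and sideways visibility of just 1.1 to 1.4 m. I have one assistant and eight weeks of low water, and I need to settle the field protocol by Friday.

Most people would see those visibility figures and pack a seine. But that assumes the net is unaffected by cloudy water, when its detection drops too. Even near 1 m, snorkeling can find these midwater fish more reliably, and across ordinary conditions it often detects them two or three times as often as a 3 m seine. My depths suit it as well, since snorkeling improves up to about 0.4 m while seining gains nothing. Perhaps the fish dodge nets while staying in view, though that is untested.

So we will snorkel 150 m reaches in good light, taking adjacent lanes upstream at about 2 m per minute. Every reach gets at least two visits, with clarity, depth, velocity and temperature noted. I will reserve capture for visibility under 1 m, overly shallow reaches and fish needing identification in hand.

The evidence spans few species, so we will follow some swims with seining. An occupancy model can then estimate detection by species and method, and I will add visits wherever the miss probability, (1 − p)^k for k independent visits at detection p, stays high.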